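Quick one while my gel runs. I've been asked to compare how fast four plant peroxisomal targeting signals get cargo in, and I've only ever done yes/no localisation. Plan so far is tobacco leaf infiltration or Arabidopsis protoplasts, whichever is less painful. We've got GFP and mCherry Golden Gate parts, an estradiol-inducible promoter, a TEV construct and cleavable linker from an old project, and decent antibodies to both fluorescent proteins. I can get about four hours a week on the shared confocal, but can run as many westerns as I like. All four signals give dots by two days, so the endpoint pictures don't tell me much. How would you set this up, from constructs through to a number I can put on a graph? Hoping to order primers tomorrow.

I'd infiltrate Nicotiana benthamiana and let import compete with cytosolic TEV, read by confocal. Faster signals get more GFP inside before it is cut off. A western can hide large differences, because peroxisomes import folded complexes, so TEV can probably ride in on the reporter and keep cutting. GFP freed inside stays there, so its location still records which came first.

1. Build estradiol-inducible monomeric GFP, TEV linker, mCherry and signal, in that order. I'm assuming PTS1 signals, so use each protein's last 10 to 12 residues, followed directly by a stop codon, with no cloning scar after the signal. PTS2 signals need the reverse layout and are themselves processed on import.
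2. Make a no-signal control and a known strong PTS1 control. Express untargeted TEV constitutively, ideally from the same T-DNA so every cell gets both at matched levels.
3. Infiltrate at an OD600 of about 0.2, comparing constructs on the same leaf and rotating positions. After two days, induce with 20 µM estradiol.
4. Pilot 3, 6, 12 and 24 hours by western, then image at the earliest clearly measurable time, since overexpression can saturate import. Freeze discs immediately and grind into hot SDS buffer. Blot for GFP, because mCherry can fragment on boiling. Expect about 55 kDa intact and 27 kDa cut.
5. Image with identical settings and no saturated pixels. Find peroxisomes using mCherry, subtract background, and calculate B as mean peroxisomal GFP over mean cytosolic GFP.
6. Plot B for about six plants across three independent infiltrations, one per confocal session. Higher means faster, provided peroxisome abundance is similar. For an approximate imported fraction, use Bv/(Bv + 1 − v), where v is the peroxisomal share of cell volume, excluding the vacuole and chloroplasts.

Before running all four, check by blot that the no-signal reporter is almost completely cut and that reporters stay intact without TEV. GFP should be diffuse without a signal, and punctate with a signal but no TEV.

If GFP is nearly all peroxisomal, raise TEV expression, and if it is all cytosolic, lower it, using one level for all four. Should the signals still bunch together, image the peroxisome to cytosol ratio over an induction time course without TEV.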